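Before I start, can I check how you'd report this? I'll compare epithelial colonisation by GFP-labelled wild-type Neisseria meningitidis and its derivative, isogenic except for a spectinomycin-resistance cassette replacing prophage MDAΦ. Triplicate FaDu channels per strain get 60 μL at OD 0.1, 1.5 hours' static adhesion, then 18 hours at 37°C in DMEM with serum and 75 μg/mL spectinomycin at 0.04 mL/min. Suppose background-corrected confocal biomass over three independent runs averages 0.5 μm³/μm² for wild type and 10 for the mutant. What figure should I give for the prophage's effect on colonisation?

The detail that stops me is the spectinomycin in the flow medium. Only the mutant carries the resistance cassette, and 75 μg/mL is a concentration used to select against sensitive meningococci. Both strains may attach normally, but the wild type will then spend 18 hours with its protein synthesis blocked, making few new cells and little GFP, while the mutant keeps growing. That alone could easily give you 0.5 against 10, and it would repeat in all three runs.

Could the mutant also just grow at a different rate? Twentyfold is a little over four extra doublings, which would take an appreciable advantage sustained throughout the run. I wouldn't expect that from swapping a prophage for a cassette, and any modest difference would be swamped here by one strain being inhibited outright. Ordinary growth curves without the drug would cover that point.

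So I wouldn't give any figure for the prophage's effect. The twentyfold difference would mainly reflect antibiotic selection, and you couldn't correct for it afterwards, because the true effect could lie in either direction underneath it.

Since you haven't started, the fix is easy. Keep spectinomycin for the plates on which you select the mutant, and leave it out of both inocula, the adhesion step and the flow medium. A chromosomal replacement is stable without selection. Then report the biomass ratio with its confidence interval, treating the three independent runs as your replicates.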